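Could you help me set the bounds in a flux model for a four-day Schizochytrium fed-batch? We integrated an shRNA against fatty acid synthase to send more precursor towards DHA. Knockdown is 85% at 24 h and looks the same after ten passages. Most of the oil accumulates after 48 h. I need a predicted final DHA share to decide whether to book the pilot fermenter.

Let synthase capacity recover during the simulated run. Fixing it at 15% of the parent's would probably exaggerate your DHA gain, because shRNA silencing weakens as Schizochytrium cultures age. One possible reason is that the host has no RNA-dependent RNA polymerase (RdRP) to amplify silencing. Your passage check only compares cultures of equal age.

1. Start with K(96) ≈ K(24) − 0.20 = 0.65, where K is fractional knockdown. The discount borrows the roughly 20% that an added RdRP restores, so it is provisional. Treating that gain as relative gives 0.85/1.2, or about 0.71.

2. Assuming capacity follows transcript, raise it from 15% at 24 h to about 29–35% at 96 h. A straight ramp will do as a stated assumption.

3. Rerun with losses of 5–35 points, which means final capacities of 20–50%.

4. Book the fermenter if the DHA share is acceptable throughout that range. If the decision flips, first measure target mRNA at 24, 60 and 96 h in three independent transformants, each against the parent at the same age.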